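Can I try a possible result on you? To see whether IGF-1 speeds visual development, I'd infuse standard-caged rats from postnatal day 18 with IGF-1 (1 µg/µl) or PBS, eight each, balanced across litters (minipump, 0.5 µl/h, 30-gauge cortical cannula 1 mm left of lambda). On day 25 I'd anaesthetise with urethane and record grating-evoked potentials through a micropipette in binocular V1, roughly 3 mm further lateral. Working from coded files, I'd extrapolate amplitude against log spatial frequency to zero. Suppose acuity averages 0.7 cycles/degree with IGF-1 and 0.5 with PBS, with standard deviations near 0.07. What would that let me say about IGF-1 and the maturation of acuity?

Let's put the difference on the board first. We have 0.2 cycles/degree, with a standard error of about 0.035, giving a 95% interval of roughly 0.12 to 0.28.

Could surgery and a week of infusion have distorted the baseline? Both groups receive the same cannula and about 84 µl of fluid, so their shared effects cannot create the gap. For IGF-1 merely to be repairing damage, we would need PBS infusion to cut acuity by nearly 30% in cortex about 3 mm from a fine cannula. Injury from such a slow infusion should be concentrated near the track, making that unlikely. Unoperated littermates would anchor the normal value, but PBS is the right comparison for our question.

Could IGF-1 simply enlarge the evoked potentials? If we multiply every amplitude by the same factor, the fitted line steepens but crosses zero at the same spatial frequency. Provided we fit points above noise, gain alone is a poor explanation for a shift of about half an octave.

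So we can say that cortical IGF-1 infusion from day 18 raises evoked-potential acuity at day 25 by about 40% over vehicle in standard-caged rats. Since acuity is still climbing towards roughly 1 cycle/degree at that age, this supports accelerated maturation. Whether final adult acuity changes, or whether the animal's own IGF-1 is required, would take later recordings or a blockade experiment.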